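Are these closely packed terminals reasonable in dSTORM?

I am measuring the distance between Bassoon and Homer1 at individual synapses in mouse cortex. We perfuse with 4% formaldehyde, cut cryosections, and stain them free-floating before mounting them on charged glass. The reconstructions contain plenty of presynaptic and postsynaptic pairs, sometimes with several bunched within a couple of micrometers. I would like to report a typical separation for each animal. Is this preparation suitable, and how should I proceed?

Yes, it is suitable. Bunched terminals would be worrying if you had fixed a suspension of synaptosomes. Formaldehyde makes those stick together, however carefully you chill and quench a short fixation. In that setting, you would use the amine crosslinker EGS at 2–2.5 mM for 10 minutes, add glycine, and let the negative particles bind positive glass without spinning. You would also limit pelleting and delays, and check for spontaneous aggregates with largely exclusive markers such as VGLUT1 and VGAT.

You fixed by perfusion, while every terminal was still held in tissue. Floating the sections afterward does not free terminals to collide, and cortex is naturally crowded with synapses. Continue with formaldehyde and the ordinary analysis:

1. Keep perfusion, postfixation, cryoprotection and section thickness consistent, and sample the same cortical layer in every mouse.
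2. Permeabilize, block and stain with validated antibodies. Include single-label sections to assess crosstalk and sections without primary antibody to assess background.
3. Mount the sections flat and image in fresh switching buffer at a consistent depth.
4. Correct drift and register the channels using multicolor beads. Record the localization precision and remaining registration error.
5. Select synapses seen from the side, where Bassoon and Homer1 form roughly parallel bars. Set the criteria beforehand, and omit cases where the partner is ambiguous.
6. Project each channel's localizations onto an axis perpendicular to the bars, fit each profile, and take the distance between the peaks.
7. Calculate the median separation for each mouse, and report its spread and the number of synapses measured. Use mice as the replicates in any comparison.

Give the most care to registration and orientation. A channel offset distorts the distance directly, while a tilted synapse looks narrower in a two-dimensional projection.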